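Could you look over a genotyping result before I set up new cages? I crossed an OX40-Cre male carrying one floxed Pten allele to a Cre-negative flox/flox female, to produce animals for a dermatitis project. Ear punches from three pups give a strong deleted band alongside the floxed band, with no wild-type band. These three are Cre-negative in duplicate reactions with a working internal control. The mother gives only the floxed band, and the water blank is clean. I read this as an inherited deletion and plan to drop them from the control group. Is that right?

Yes, record those three as carrying an inherited deletion and remove them from the control group.

A deleted band from an ear can mislead when the mouse carries OX40-Cre. That driver recombines extensively in epidermis and hair follicles, so a Cre-positive flox/flox animal is expected to yield deleted DNA from keratinocytes and floxed DNA from dermis and cartilage. Your three pups have no Cre gene, so their skin cannot be making the recombinase. The ordinary reading holds. This driver often acts in the male germline, and a sperm can carry the deleted allele without carrying Cre.

Proceed as you would for any germline event.

1. Enter the pups as flox/deleted. Each has one nonfunctional copy throughout its body, which makes it unsuitable as a flox/flox control.
2. If you want to exclude a tube mix-up, repeat the PCR on a fresh punch. Ear tissue is adequate for these animals, and they need no cell sorting.
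3. Keep them out of the breeding stock, since they will pass the deleted allele to about half their offspring.
4. Run the deleted-allele reaction on the other Cre-negative offspring of this male, including earlier litters. Keep as flox/flox controls those that show the floxed band alone.
5. Set up the new cages with mothers carrying one Cre copy and Cre-negative flox/flox fathers. Choose mothers that you know have not inherited a deletion.
6. Continue to include the deleted-allele reaction in routine genotyping, so that any new event is caught early.

Apply this verdict from ear DNA only to Cre-negative animals. Any Cre-positive siblings you want to keep should be checked in cells that ought to be unrecombined, such as sorted B cells. For the three pups you asked about, the result you already have is enough to act on.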